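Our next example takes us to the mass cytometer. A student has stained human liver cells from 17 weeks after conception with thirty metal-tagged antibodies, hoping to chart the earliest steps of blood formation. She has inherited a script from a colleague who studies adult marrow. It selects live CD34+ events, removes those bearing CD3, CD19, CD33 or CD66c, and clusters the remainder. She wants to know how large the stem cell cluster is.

Keep the CD66c-positive and CD33-positive events until you have mapped both markers against stem cell markers. Marrow teaches us to expect a small granulocyte-committed CD66c tail, but in second-trimester liver either antigen may cover most CD34+ cells. Her script could erase stem cells before clustering begins.

Set thresholds with metal-minus-one controls on Fc-blocked fetal cells. Then, donor by donor, calculate what share of CD34+CD38−CD45RA−CD90+ events each filter removes, and retain only filters with negligible losses. The supporting evidence is limited, so take your percentages from your own samples.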